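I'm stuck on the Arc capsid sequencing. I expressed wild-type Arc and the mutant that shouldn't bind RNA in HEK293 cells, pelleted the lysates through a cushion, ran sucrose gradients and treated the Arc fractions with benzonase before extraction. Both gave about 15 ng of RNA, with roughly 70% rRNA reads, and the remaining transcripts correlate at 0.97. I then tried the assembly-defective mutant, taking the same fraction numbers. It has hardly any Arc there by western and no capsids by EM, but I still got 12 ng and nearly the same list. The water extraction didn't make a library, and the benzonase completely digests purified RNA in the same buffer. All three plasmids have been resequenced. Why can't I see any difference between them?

You're most likely sequencing ribosomes and other host RNA-protein complexes that sediment alongside Arc. The assembly mutant is the telling result: without capsids you still recover 80% as much RNA, so any packaged RNA is swamped. Your benzonase control only shows that naked RNA is digested, whereas ribosomes can protect both rRNA and bits of mRNA. Alternatively, Arc may package little RNA here, or sample it largely by abundance, but you can't judge either until the background falls.

To check, blot your saved fractions for RPS6 and RPL7, and compare your transcript list with ordinary HEK293 expression. Ribosomal proteins under the Arc peak and a list dominated by abundant messages would support this.

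Next, add a purification step that doesn't depend on size. Treat the lysate with 25 mM EDTA to split ribosomes, run the gradient, then capture Arc with an antibody or an accessible Strep tag. EDTA alone won't do, because the subunits can still overlap with capsids. Wash with 300 to 500 mM NaCl, then return to your digestion buffer with 2 mM magnesium, since EDTA and high salt both inhibit benzonase. Check by EM on a small aliquot that wild-type capsids survive these conditions.

Take all three constructs through in triplicate, with equal numbers of untransfected cells as the background control. Collect the same fractions and process them identically, since background varies along the gradient. Save input RNA and add an equal spike-in at extraction, because normalising to library size hides differences in amount. Expect much less RNA, possibly under a nanogram, so plan on a low-input, random-primed kit. Before sequencing, run RT-qPCR for 18S, GAPDH and Arc. You want 18S to collapse and wild type to carry clearly more mRNA per unit of Arc protein than the binding mutant.

Count a transcript as candidate cargo only if it's enriched over the matched untransfected and assembly-mutant fractions, for example in edgeR. Report the rest, including any unenriched rRNA, as indistinguishable from background.

If the constructs still match, digest with and without prior capsid disruption to see whether anything is enclosed. Include the capsid-free fractions, since disruption can also expose RNA in host complexes. If ribosomes persist, purify Arc from vesicles in conditioned medium, where yield is lower but there are far fewer ribosomes.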